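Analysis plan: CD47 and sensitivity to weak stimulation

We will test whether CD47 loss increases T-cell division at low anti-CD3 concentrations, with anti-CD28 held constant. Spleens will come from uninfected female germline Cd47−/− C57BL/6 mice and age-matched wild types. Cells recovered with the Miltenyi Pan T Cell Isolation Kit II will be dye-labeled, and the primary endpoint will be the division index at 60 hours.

This kit leaves behind immature NK cells, which lack its target markers and are more numerous in Cd47−/− preparations. Because NK1.1+ cells also proliferate in stimulated cultures, particularly knockout ones, an ungated index would blend different populations.

Every sample will therefore be stained for viability, CD3, CD4, CD8 and NK1.1 following isolation and again at 60 hours. Live-cell input will equal 150,000 divided by the starting CD3+ fraction. At each concentration, we will compare genotypes using division indices calculated separately within NK1.1-negative CD4+ and NK1.1-negative CD8+ gates.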